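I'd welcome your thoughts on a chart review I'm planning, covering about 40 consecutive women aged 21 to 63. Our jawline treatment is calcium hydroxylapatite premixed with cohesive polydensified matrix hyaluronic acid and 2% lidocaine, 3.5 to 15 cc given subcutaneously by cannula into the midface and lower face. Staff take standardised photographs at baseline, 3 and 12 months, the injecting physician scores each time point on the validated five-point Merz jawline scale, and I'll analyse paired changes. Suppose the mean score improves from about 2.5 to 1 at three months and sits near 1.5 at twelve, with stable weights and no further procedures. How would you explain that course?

The injected material has several fates. Lidocaine and its water disperse quickly, and procedural swelling settles within weeks, so neither should contribute at three months. The carboxymethylcellulose carrier of the calcium hydroxylapatite is resorbed over weeks to a few months. Cross-linked hyaluronic acid stays longer, holding water and supporting the tissue, while the mineral microspheres stimulate fibroblasts to deposit collagen. Over subsequent months, the hyaluronic acid degrades and the microspheres slowly break down to calcium and phosphate, leaving some new matrix behind.

That contour then becomes a photograph and finally a grade. The main risk at this last step is that the injector, knowing the treatment and probably the visit, scores hopefully. This could plausibly shift borderline cases and inflate the mean by a few tenths of a point. To create the whole result, however, it would have to average 1.5 grades at three months and a full grade at twelve, using standardised photographs and an anchored scale. That is unlikely when 3.5 to 15 cc is enough to alter facial contour visibly. Independent grading of shuffled photographs would refine the size of the effect, particularly the smaller late decline.

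Stable weight and the absence of further procedures remove the main competing causes, and a year of ageing should contribute only a small fraction of a grade.

The likeliest explanation is therefore real correction followed by partial resorption. Filler volume, midface support and early collagen formation produce the 1.5-point improvement at three months. Gradual filler loss gives back about half a point, while remaining product and new collagen preserve about one point, roughly two-thirds of the initial gain, at twelve months. The scores cannot apportion that benefit between the two fillers or demonstrate collagen formation directly.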